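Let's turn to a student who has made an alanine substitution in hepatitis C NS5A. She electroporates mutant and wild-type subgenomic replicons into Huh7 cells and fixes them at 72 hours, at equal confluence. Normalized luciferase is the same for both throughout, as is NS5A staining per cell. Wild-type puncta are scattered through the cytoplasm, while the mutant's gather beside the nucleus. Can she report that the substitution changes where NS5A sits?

Most people would compare mutant directly with wild type, and here they would be right. When a mutant replicates poorly, low replication could itself change the picture, so you image it beside unrelated, equally impaired replicons. But her replication and protein levels already equal wild type's. She should measure each punctum's distance to the nuclear outline, summarize per cell and compare across independent experiments. If the shift holds, she can report it. Localization findings vary between laboratories, so check yours in your own replicating system, as she is doing.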